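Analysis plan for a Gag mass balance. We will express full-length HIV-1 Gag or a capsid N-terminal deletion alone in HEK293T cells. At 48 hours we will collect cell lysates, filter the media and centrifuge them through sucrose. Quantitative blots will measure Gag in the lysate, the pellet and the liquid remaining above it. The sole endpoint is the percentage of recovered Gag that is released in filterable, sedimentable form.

Pellet measurements become misleading when they are taken as proof of particle assembly. This deletion illustrates the danger, since it gives a band from HEK293T cultures whose cells show membrane patches and no recognizable particles. Our endpoint, however, is sedimentable Gag itself. Its value is the same whatever structure carries the protein, so pelleting measures it directly and microscopy is not required.

We will use an anti-matrix antibody that recognizes both constructs, keep signals within the linear range and subtract the empty-vector background. Each signal will be scaled for the proportion of its sample loaded on the gel. For each transfection, the endpoint will be 100 times the Gag in the pellet, divided by the sum of Gag in the lysate, pellet and remaining liquid.

Both constructs will be processed together with identical filters and centrifuge settings. We will show every independent transfection, with the mean and standard deviation for each construct, and report the result as the percentage of Gag released in sedimentable form.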